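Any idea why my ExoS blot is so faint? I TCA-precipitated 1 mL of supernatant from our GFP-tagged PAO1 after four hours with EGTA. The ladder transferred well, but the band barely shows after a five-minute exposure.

Most likely there is little ExoS in the sample, through either weak induction or loss during precipitation. The ladder makes a transfer failure unlikely, but says nothing about your antibodies. I'd check these in order:

1. Induction may be weak, as PAO1 is often a modest secretor. Dilute an overnight culture to an OD600 of about 0.05 in LB with 5 mM EGTA and 20 mM MgCl2, and shake well at 37°C to around OD 1. The magnesium protects the outer membrane, and raising NaCl to 200 mM helps expression.

2. You may be losing the pellet, which is nearly invisible from 1 mL. Add 0.02% deoxycholate as a carrier, then 10% TCA, and leave on ice for at least an hour. Spin cold at full speed for 20 minutes, wash with cold acetone, and dry only briefly. If the sample buffer turns yellow, add Tris base until it is blue, then boil and load it all.

3. The tagged strain may secrete poorly, because of GFP burden or a defect in that clone. If you induce GFP from a pBAD plasmid, try a culture without arabinose first, since that induction can reduce effector secretion. If the band returns, leave arabinose out of secretion assays. Otherwise, compare the strain with its untagged parent, and if only the parent secretes well, remake it and screen several colonies.

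4. Detection may be weak. Use fresh ECL and secondary, keep azide away from HRP, and incubate the primary overnight at 4°C.

One gel should separate these. Run supernatants and cell pellets from the tagged strain and parent, with and without EGTA, loaded by culture OD. Add a known positive sample and an exsA mutant if you have them. A faint known positive means detection is at fault. Strong ExoS in the pellet with little outside points to export or precipitation, while little in either suggests poor induction.

Spike each supernatant with about 2 µg of BSA before adding TCA, so a Ponceau stain shows whether you recovered the protein. If everything checks out and the band is still faint, scale up to 5 to 10 mL.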